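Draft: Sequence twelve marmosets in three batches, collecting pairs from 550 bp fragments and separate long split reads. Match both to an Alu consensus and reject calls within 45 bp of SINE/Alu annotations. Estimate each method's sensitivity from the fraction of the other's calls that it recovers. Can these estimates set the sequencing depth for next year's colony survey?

Comments: Each method serves as the other's standard, so errors in one get counted as misses by the other. Errors they share can instead flatter both.

Human data suggest that this filter will admit each kind. Pairs reaching into reference Alus create false calls that split reads won't confirm, so you might buy needless depth. Copies of 7SL RNA, Alu's ancestor, fall outside the SINE/Alu class and may fool both methods. Clean the lists before budgeting.

1. Exclude everything within 200 bp of 7SLRNA annotations.
2. For pair-only calls, pad reference Alus by one measured fragment length. Exempt long, uniquely anchored split reads.
3. Check both widths in marmosets by plotting call density against annotation distance for each method, padding until any excess vanishes.
4. Validate calls by PCR, and calculate sensitivity from validated calls only.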